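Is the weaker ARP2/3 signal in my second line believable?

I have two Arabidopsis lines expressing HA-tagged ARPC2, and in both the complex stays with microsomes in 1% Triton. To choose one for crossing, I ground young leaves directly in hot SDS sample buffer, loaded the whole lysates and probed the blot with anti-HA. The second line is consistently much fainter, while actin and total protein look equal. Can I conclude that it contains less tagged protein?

Yes. Good actin signal with a faint tag would be suspicious in aldehyde-fixed, permeabilized cells, where ARP2/3 can wash away despite its Triton resistance in microsomes. That situation calls for MBS crosslinking before and during fixation.

You loaded whole SDS lysates, though, so no wash carried protein out of your tissue. Read the blot normally. Confirm that the exposure is in the linear range, normalize HA to total protein, and average across independent plants. Leave MBS out, since crosslinking could shift your subunit into larger bands and confuse the measurement.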